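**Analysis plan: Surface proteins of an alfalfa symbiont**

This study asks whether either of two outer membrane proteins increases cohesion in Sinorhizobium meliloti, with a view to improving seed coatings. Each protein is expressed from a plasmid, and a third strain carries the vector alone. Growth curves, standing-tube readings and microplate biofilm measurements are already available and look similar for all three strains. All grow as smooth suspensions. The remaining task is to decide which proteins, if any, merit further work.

Rejecting both proteins now would mistake a lack of spontaneous clumping for a lack of cohesion. The existing measurements depend on cells meeting in liquid or colonizing plastic, so they may overlook attachments that require tight packing. Our primary outcome will therefore be release from an intact pellet.

**Measurement.** Late exponential cultures will be adjusted to OD600 0.5 in growth medium. Aliquots of 5 mL will be pelleted in identical 15 mL tubes at about 3,200 × g and 4 °C for 5 minutes. The supernatant will stay in place and the pellet must remain undisturbed, because mixing destroys the contacts under test. During rolling at 33 rpm at room temperature, three 100 µL samples from the top will be read at 0, 30, 45, 60, 90 and 120 minutes. At least three independent experiments will be run, each including four-hour settling.

**Checks.** Support for these settings is limited, and typical effect sizes are unknown. A pilot will establish a spin and schedule that spread the control's dispersal over several time points. Every tube will be fully resuspended after its last reading to detect differences in growth or lysis.

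**Statistics.** We will average the three readings at each time and compute AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. Each experiment will contribute one value per strain to a one-way ANOVA followed by Tukey's test.

**Decisions.** A protein that lowers AUC with comparable total OD will advance. It will be classed as negative only when its surface display is verified and the confidence interval for its difference from control lies within a margin fixed before data collection. Intervals too wide for either decision will be called inconclusive.

**Reporting.** Settling, biofilm and dispersal will appear as separate outcomes. We will acknowledge possible contributions from packing and tube adhesion, and make no claim about bond strength, direct binding or function on roots.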